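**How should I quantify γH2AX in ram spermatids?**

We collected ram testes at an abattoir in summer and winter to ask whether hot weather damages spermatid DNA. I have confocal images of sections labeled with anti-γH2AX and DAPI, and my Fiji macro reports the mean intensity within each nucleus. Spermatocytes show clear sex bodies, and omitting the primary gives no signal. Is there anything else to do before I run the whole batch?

**Best answer:** Run an acrosome co-stain first. In mice, there is a suspicion that anti-γH2AX also labels the developing acrosome. The evidence is thin, and some labs see no such signal in round spermatids, so it may not apply to your rams. If it does, your macro could record it as nuclear damage. Both your controls would still look perfect, because cross-reactivity needs the primary and can coexist with correct sex-body staining.

Add fluorescent peanut agglutinin at about 5 µg/mL, rule out bleed-through, and take optical sections about 0.3 µm apart. Go through normal tissue stage by stage, without projecting, and ask whether γH2AX traces the lectin.

Where it does not, keep your nuclear outlines. Where it does, enlarge the acrosome outline by your measured blur and remove it from the nuclear region. Compare each ram's values before and after, try a wider margin, and report what you excluded.

Match spermatid steps between seasons, because elongation brings its own genuine γH2AX. Back up any seasonal difference with another γH2AX antibody and TUNEL.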